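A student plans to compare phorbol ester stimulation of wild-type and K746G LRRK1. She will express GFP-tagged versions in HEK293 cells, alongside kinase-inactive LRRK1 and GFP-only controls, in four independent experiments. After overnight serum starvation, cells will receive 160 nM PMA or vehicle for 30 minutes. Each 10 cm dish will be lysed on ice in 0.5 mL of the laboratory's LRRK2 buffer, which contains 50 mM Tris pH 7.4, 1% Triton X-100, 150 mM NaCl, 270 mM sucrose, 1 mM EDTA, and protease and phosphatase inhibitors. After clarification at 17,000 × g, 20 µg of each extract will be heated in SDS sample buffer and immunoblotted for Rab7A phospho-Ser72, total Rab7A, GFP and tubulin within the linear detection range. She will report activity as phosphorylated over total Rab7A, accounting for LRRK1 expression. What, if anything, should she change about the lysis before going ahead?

The kinase reaction in this experiment takes place inside living cells and is over by the time the extract is analysed. The lysis buffer therefore has to recover Rab7A and preserve the phosphorylation it had at harvest. Whether a buffer borrowed from LRRK2 work is suitable depends on those two jobs.

One possible objection is that detergent could disturb the activated state of LRRK1. PMA acts through protein kinase C at membranes, and Triton dissolves those membranes. This might matter if she were isolating LRRK1 to assay it afterwards, but she is measuring phosphate already attached to its substrate. The same reasoning makes EDTA useful. By binding magnesium, it helps stop kinases from working in the lysate, as do cooling and the dilution of ATP. Removing magnesium can also loosen the nucleotide bound to a Rab, but the phosphate on Ser72 is covalently attached, and the antibody will see denatured protein anyway.

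Loss of that phosphate would be more serious, since it could shrink the differences between conditions. However, she is lysing on ice with phosphatase inhibitors, and her protease inhibitors address degradation of the proteins themselves.

Could the relevant Rab7A be thrown away in the pellet? Rab7A is held on late endosomes and lysosomes by lipid anchors, and 1% Triton with salt should extract it efficiently. The spin mainly removes nuclei and insoluble debris, so there is little reason to expect selective loss of the phosphorylated form. Half a millilitre is also a sensible volume for a 10 cm dish, and should give an extract concentrated enough to load 20 µg easily.

Finally, PMA might raise the signal through endogenous kinases, or the mutant might simply be expressed more strongly. Neither is a fault of the lysis. The GFP-only and kinase-inactive controls reveal the first, and the GFP blot reveals the second.

We can be confident that this buffer suits the measurement. She should go ahead with the lysis unchanged.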